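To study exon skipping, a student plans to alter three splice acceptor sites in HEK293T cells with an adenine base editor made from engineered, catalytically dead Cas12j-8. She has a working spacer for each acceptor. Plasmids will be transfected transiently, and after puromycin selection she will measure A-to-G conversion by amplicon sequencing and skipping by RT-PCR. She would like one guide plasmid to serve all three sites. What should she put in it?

The design can be worked out backwards from the measurement. At each acceptor, the editing fraction is E = reads with G at the target base ÷ all reads covering that base. E rises above background when the cell makes an active editor, a usable guide directs it to the site, and the adenine is converted.

Her spacers already work singly, so what remains is whether a shared transcript supplies usable guides. Purified Cas12j enzymes cut such transcripts apart with the RuvC site, which is disabled in her editor. From that alone, she would predict little editing unless tRNAs or ribozymes freed each guide.

That prediction fails in transfected, selected HEK293T cells. There, engineered dead Cas12j-8 editors edit three sites from an array whose spacers are separated only by direct repeats. The protein may keep some processing activity, or host RNases may cut the RNA. Because E records only the final DNA change, it cannot identify the route, and the array is usable either way. Inserting release elements would enlarge the construct without a demonstrated need.

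Her steps follow from this.

1. She should use endCas12j-8, whose five arginine substitutions often raise editing severalfold or more over the unsubstituted editor.
2. She should clone the three acceptor spacers behind one U6 promoter, putting a direct repeat before each.
3. She should transfect this array alongside a parallel mixture of the three single-guide plasmids, matching both editor DNA and total guide DNA, and select the cultures identically.
4. For each acceptor, she should calculate D = E(array) − E(mixture). Since the spacers, editor and DNA amounts are shared, a consistently negative D means that the array loses efficiency at that acceptor.

If the array ends in one self-cleaving HDV ribozyme, she can expect D to be near zero. Without it, editing remains efficient, though D near zero is not assured. She should begin with the ribozyme-free array, choosing the HDV ending instead if she wants the known match to separate guides.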